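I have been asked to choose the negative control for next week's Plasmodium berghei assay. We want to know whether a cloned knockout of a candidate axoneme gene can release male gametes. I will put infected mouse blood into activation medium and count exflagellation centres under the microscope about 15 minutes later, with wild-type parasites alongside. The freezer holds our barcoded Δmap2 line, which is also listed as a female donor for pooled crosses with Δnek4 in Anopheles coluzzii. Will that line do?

What I remember against Δmap2 concerns its use as a donor. In pooled P. berghei crosses with Δnek4 in A. coluzzii, its barcode looks fine in mouse blood but makes up less than the expected half of reads, with wide variation, in midgut oocysts and gland sporozoites. If that were my job, I would take Δhap2 and measure its share of reads in mosquitoes before committing to a large screen.

What do I need from the line here? It only has to fail to release male gametes, and Δmap2 does. My observation finishes on a slide minutes after activation, and gamete release comes before fertilization. Oocysts and sporozoites play no part in the result, so their barcode behaviour has no bearing on this control.

The wild type will show that the activation conditions work, and Δmap2 will show what failed release looks like. I will thaw the Δmap2 stock, activate all three lines under the same conditions and count exflagellation centres in the usual way.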